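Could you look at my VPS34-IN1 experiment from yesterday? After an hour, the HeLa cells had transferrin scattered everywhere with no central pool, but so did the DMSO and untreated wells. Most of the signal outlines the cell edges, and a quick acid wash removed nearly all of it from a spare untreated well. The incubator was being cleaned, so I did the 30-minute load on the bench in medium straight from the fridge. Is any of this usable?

Not for judging the inhibitor, unfortunately. The cold medium almost certainly blocked endocytosis, leaving transferrin bound to surface receptors. That explains the outlined edges, the loss with acid and the identical controls. Keep the images as a surface-binding reference.

For the repeat, I'd do the following:

- Starve the cells for 30 minutes at 37°C in serum-free medium with 0.5% BSA to clear unlabelled transferrin.
- Give VPS34-IN1 for an hour in total before loading, typically at 1 to 3 µM, with matched DMSO. Keep it present during both the starve and the load.
- Load with 10 to 25 µg/ml transferrin in prewarmed medium for 30 minutes at 37°C. If the incubator is unavailable, use a water bath and HEPES-buffered medium.
- Chill on ice, acid wash, rinse with cold PBS and fix in 4% PFA.

Try one untreated well first. You should see acid-resistant puncta and a central pool, although that pool can be fairly loose in HeLa cells. If the signal still strips off, measure the temperature in a spare well, then try fresh cells.

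It's also worth staining endogenous EEA1 as a PI3P readout. Its release from endosomes shows that the drug worked even if transferrin changes little. Keep 2xFYVE or PX reporters out of the transferrin wells, since they sequester PI3P and may disperse the central pool in your controls too.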